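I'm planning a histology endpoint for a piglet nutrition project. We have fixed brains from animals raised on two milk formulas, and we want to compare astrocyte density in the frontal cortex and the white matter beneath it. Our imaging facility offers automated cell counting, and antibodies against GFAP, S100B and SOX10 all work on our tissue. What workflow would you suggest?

Most people would reach for S100B, because filled cell bodies are easy to count. However, crisp staining says nothing about the cells left dark. In mice, S100B can miss a third or so of GFAP-positive cells in the lateral corpus callosum, while GFAP misses many healthy cortical astrocytes. I would not assume either pattern's size in piglets, so let a pilot stain decide.

1. Combine all three antibodies with DAPI on sections from both formula groups, sampling cortex and white matter separately at fixed landmarks.
2. Record SOX10-negative cells carrying GFAP alone (G), S100B alone (S) or both (B).
3. With T = G+S+B, calculate coverage as (S+B)/T for S100B and (G+B)/T for GFAP. True coverage may be lower, because some astrocytes could lack both.
4. For each region, pick the marker with high, comparable coverage on both formulas. Consider validating ALDH1L1 too, especially for cortex.
5. Only then automate, checking against blinded manual counts. GFAP needs a perinuclear shell with signal continuous with the cell's own processes.

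Present marker-positive densities, and verify any dietary effect with an independent marker.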